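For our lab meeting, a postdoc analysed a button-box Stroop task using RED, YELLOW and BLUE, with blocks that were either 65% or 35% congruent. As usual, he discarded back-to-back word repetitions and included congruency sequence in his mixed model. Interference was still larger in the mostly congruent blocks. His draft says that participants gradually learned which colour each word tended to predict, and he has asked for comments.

Memory for a single event could give the same pattern. RED retrieves whichever button was last pressed for RED, even four trials earlier, beyond the reach of his corrections. That mainly helps congruent trials when they are common.

He should return to the raw sequence and mark whether each word's last response, within participant and block, equals the currently required one (+0.5) or differs (−0.5). If adding this predictor on the same trials eliminates the congruency-by-block interaction, accumulated learning is unnecessary to explain it. Other groups report mixed outcomes, so he should run the comparison before rewriting.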